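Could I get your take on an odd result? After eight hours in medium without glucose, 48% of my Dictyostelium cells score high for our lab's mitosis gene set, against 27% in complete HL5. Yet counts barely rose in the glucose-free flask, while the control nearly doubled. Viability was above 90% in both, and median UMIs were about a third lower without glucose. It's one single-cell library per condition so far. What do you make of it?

I doubt that more cells are dividing. Mitosis occupies only a few percent of the Dictyostelium cycle, so even 27% in the control says your score captures something broader.

My first suspect is the scoring. Starvation reduces ribosomal and other growth transcripts, which can lift a relative score without any rise in mitotic RNA, and lower depth adds noise. Downsample to equal UMIs, score both libraries together with one threshold, and inspect individual genes. If a few drive the increase, compare them with published starvation and early development data, remove the overlaps and rescore.

If cyclin B, cdk1, aurora and polo kinase remain high together, cells may instead be stalled in late G2 while retaining those transcripts. That would fit the flat counts and good viability. Arrest within mitosis or failed cytokinesis is less likely.

The quickest test is DAPI and tubulin staining of about 1,000 cells per condition at eight hours. More spindles would suggest mitotic delay, and more multinucleate cells would suggest failed cytokinesis. If you see neither, restore glucose and count hourly. An early burst of division supports a late G2 hold, while gradual recovery favours general slowing. DNA content won't help much, as most cells are already in G2.

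With one library each, the difference is provisional, so do this on three independent cultures before sequencing more.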